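How could deleting an important gene appear to do nothing? I've been reading about a mouse Atf4 allele in which the DNA added to permit deletion itself disrupts splicing. Controls with two copies lack the protein before anything is deleted. Something assumed silent has already done the treatment's work.

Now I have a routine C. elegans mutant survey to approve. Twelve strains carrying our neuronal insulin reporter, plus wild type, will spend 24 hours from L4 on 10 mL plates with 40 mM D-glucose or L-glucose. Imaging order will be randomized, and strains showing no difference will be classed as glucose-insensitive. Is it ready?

Here too, "no difference" is informative only if the reference does nothing, since an active one cancels the effect. L-glucose is my equivalent of that allele. It lowers this reporter despite not being metabolized, though the mechanism is unknown. A mutant responding strongly to both sugars would be labeled insensitive, and even wild type might qualify.

It isn't ready, because L-glucose can't stand as the only osmotic control. Every strain also needs water plates and 40 mM sorbitol plates, made with 400 µL of water or 1 M stock and dried for a day before seeding. I'll score glucose sensitivity as D-glucose against sorbitol, and osmotic sensitivity as sorbitol against water, reserving D against L for the part specific to D-glucose.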